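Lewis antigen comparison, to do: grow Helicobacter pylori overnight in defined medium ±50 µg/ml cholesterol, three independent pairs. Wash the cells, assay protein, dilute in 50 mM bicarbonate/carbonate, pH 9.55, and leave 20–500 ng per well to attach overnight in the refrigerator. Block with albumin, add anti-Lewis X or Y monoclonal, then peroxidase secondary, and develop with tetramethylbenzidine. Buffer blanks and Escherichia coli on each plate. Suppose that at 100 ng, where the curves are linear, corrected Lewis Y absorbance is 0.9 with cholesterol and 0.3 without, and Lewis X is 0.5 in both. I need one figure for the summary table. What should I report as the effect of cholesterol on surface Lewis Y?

Passive coating in alkaline carbonate was developed for soluble proteins. It assumes that the samples being compared adsorb similarly, stay attached through washing and keep their epitopes. Whole bacteria need not behave that way, and cholesterol changes the H. pylori envelope, so unequal retention deserves consideration.

To explain this result, cholesterol-grown cells would have to be retained about three times as well. That should also triple the Lewis X signal, since both antigens are carried on the lipopolysaccharide of the same preparations. Instead, Lewis X is 0.5 in both, and the readings lie in the linear range, so saturation is not hiding a difference. A retention artefact would require Lewis X per cell to fall by almost exactly the factor by which attachment rose. Some conversion of Lewis X to Lewis Y is biologically possible, but such precise cancellation is unlikely. The same comparison argues against an error in the protein assay.

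The other assumption is that the material survives coating. A night at pH 9.55 may damage some cells and release membrane fragments, which would matter greatly for an antigen with a large hidden internal pool. Lewis determinants, however, are carbohydrates that tolerate these mild, cold alkaline conditions, and they reside mainly on outer-membrane lipopolysaccharide. General differences in breakage or shedding should also affect Lewis X. This is therefore an unlikely source of a selective threefold change, although the assay measures antibody binding and cannot distinguish more epitopes from better exposed ones.

The table should report an approximately threefold increase in surface Lewis Y reactivity with cholesterol, from 0.9 divided by 0.3. Give it as the mean ratio of the three pairs with its spread, and add a footnote stating that it was measured by whole-cell ELISA at 100 ng protein per well, with Lewis X unchanged.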